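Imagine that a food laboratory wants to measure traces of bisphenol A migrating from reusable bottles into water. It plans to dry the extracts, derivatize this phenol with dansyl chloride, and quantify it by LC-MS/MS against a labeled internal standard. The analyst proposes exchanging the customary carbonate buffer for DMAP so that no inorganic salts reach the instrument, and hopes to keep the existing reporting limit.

**1. Why question the exchange?**

With estradiol, DMAP forfeits about a third of the dansyl signal and over half the pyridine-3-sulfonyl signal, for unknown reasons, though it excels with the aryl fluoride MPDNP-F. Bisphenol A might suffer too.

**2. What is the better candidate?**

Quinuclidine roughly matches buffer for estradiol. Try 20 µL at 1 mg/mL with 20 µL of dansyl chloride at 2 mg/mL, both in acetonitrile, at 60 °C for 15 minutes.

**3. What settles it for this phenol?**

Derivatize equal amounts with quinuclidine and with buffer, and compare absolute areas, because internal standard ratios hide losses. Switch to quinuclidine once it keeps pace.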